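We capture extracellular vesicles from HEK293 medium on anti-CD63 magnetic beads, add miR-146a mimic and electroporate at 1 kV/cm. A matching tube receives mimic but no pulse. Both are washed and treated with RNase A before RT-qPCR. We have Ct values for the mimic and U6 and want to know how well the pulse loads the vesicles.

The unpulsed tube reports background B, because mimic adsorbs to beads and partly survives washing and RNase A. The pulsed tube adds loaded cargo L. Their ratio is roughly (L + B)/B = 1 + L/B, so a large B hides real loading.

First shrink B by incubating the vesicle-coated beads with 25 µg/mL poly(A) carrier RNA for 5 minutes before adding mimic. Then raise L by testing 3 kV/cm, which can load more than 1 kV/cm. These values come from one system, so confirm that blocking lowers your unpulsed signal.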